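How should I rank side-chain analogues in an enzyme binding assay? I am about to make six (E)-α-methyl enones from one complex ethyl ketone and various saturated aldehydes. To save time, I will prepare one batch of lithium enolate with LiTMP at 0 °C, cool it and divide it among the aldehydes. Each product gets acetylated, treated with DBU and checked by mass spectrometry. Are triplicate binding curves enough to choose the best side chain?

Replicates will not help if the samples contain unrecognized E/Z mixtures, and mass alone cannot distinguish those isomers. Your shared enolate puts all six at risk. Forming it above −30 °C can give around 25% Z after elimination, even though E is more stable. If Z binds differently, close rankings could reflect composition as much as the side chain.

Make the enolate with 2 equivalents of LiTMP in THF at −78 °C for 30 minutes. Raise the internal temperature no further than −50 °C, hold for 20 minutes, and cool to −78 °C before it meets the aldehydes. Keep any transfers cold too. Then acetylate the pooled adducts from each reaction and eliminate as planned. Do not expect more DBU to compensate for a warm enolate.

Evidence across substrates is limited, so try one analogue at both enolization temperatures, right through to the enone. For every analogue, integrate the crude β-vinyl peaks, where E is usually the downfield one near δ 6.6. Verify E by NOE between the α-methyl and γ-protons, remove any Z, and then run your triplicates.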